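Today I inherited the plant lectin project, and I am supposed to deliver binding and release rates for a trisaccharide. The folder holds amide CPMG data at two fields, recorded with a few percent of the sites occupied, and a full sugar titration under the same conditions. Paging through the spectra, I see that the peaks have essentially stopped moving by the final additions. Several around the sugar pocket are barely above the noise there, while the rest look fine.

Those pocket peaks should have recovered. Unless leftover free-bound broadening explains them, I suspect that the complex switches conformations, raising its R2. Forcing equal R2 values would then shrink the bound fraction and inflate Kd, perhaps tenfold, even with correct shifts.

I will take Kd from the titration and fix pB = [S − √(S² − 4PL)]/(2P), where P is total sites, L is total sugar and S = P + L + Kd. Then I will float both states' R2 values in a two-field Bloch-McConnell fit, giving koff = (1 − pB)kex and kon = koff/Kd. I don't know the bias for lectins, so I will report the ordinary fit alongside.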